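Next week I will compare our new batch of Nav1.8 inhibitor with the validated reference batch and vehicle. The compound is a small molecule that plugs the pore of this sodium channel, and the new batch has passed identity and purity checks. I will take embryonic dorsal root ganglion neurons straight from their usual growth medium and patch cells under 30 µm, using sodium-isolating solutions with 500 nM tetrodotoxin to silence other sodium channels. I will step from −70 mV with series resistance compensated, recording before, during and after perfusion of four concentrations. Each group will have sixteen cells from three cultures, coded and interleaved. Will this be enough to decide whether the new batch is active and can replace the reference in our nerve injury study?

Tetrodotoxin at 500 nM removes the sensitive sodium channels, but Nav1.8 is not necessarily all that remains. Nav1.9 is resistant, and embryonic sensory neurons can also express the fairly resistant Nav1.5. Either could dilute the apparent block. Holding at −70 mV, though, largely inactivates Nav1.5 and drives much of Nav1.9 into slow inactivation, while leaving Nav1.8 mostly available. Any remainder would affect both batches alike.

We might also worry that embryonic cells carry too little Nav1.8 to show inhibition. Its expression is supported by nerve growth factor, which these cultures normally receive for survival, and we are taking small neurons straight from their medium. Each baseline recording will show whether there is current to block. If the preparation were unsuitable, the validated reference would fail too, so we would not wrongly condemn the new batch.

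A current that runs down during perfusion could imitate inhibition, as could deteriorating electrical access. However, vehicle cells measure that drift, washout helps separate reversible block from decline, and series resistance is compensated. Coding and interleaving prevent a poor culture or recording day from favouring one batch. The shared voltage protocol likewise means that any dependence of block on channel state applies equally to both.

That leaves whether similar results could conceal a weaker batch. A single saturating dose might, but four concentrations let us compare potency. If block varies between cells by about 15 percentage points, sixteen cells per group give a standard error near five points for the difference. A twofold potency loss lowers block from 50% to 33% at the midpoint, about three standard errors, and the other concentrations add information. Running both batches within each culture removes much of the variation between cultures.

Yes, we can be reasonably confident that this is enough, particularly with identity and purity already established. Go ahead as planned, and if the new batch tracks the reference across the concentrations, use it in the nerve injury study.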